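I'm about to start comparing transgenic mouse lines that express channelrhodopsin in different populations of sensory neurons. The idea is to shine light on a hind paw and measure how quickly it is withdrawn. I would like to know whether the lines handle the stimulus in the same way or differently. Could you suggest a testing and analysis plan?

Most people would start with brief pulses and compare average latencies. That gives useful information about pulses, but lines that look alike there can differ sharply under slowly rising light. During ramps, NaV1.8-ChR2 (nociceptor) mice withdraw early and consistently, whereas Advillin-ChR2 (all-afferent) mice withdraw much later on some trials. The spread is mostly within animals, so averages miss it. For other pairs, treat the ramp response as unknown until measured.

Use a mounted, programmable blue source aimed at the stationary paw of an acclimated mouse, and pilot the peak intensity and trial spacing. Find the 50% threshold with five 100 ms pulses at each of five intensities, then give three pulses at each higher step. Most importantly, also give seven 15 s ramps per mouse, with automatic timing and the light ending at withdrawal.

Plot cumulative latencies for each waveform. Calculate every mouse's median latency and coefficient of variation (standard deviation divided by mean), and compare your lines on both numbers under both waveforms, counting each mouse once.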